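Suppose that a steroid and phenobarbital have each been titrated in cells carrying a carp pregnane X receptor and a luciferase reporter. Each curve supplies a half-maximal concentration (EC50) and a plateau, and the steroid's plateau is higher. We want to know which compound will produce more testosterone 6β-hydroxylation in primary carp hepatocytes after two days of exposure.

At concentration C and Hill slope n, activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n). Both assays share a receptor, so their active concentrations may roughly agree. However, enzyme accumulates throughout exposure. If hepatocytes metabolize the steroid, an untested possibility, stimulation fades and its apparent maximum can fall. Reporter order therefore need not survive. In zebrafish, which lack the constitutive androstane receptor, millimolar phenobarbital gives roughly double the activity of androstanol, the better reporter agonist. For carp, choose doses from the reporter, take phenobarbital to 3 mM with viability checks, and rank the measured hepatocyte maxima.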